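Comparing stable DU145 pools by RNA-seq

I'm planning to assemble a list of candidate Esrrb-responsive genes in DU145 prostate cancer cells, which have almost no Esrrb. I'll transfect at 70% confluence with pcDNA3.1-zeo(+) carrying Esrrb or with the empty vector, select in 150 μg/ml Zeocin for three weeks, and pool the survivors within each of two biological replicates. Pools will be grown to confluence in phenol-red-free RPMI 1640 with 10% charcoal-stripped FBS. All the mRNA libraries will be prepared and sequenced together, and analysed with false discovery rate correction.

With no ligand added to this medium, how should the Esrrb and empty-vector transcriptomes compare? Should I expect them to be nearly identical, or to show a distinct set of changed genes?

Expect a distinct set of changed genes, against a background in which most transcripts stay about the same. The list may be modest, and its size cannot be predicted reliably.

Esrrb is an orphan nuclear receptor whose ligand-binding domain can adopt an active conformation without a ligand. It binds estrogen-related response elements and recruits coactivators constitutively. Because DU145 cells have almost none, you are adding an active transcription factor that the control pools essentially lack.

The stripped serum and phenol-red-free medium might seem likely to leave the receptor idle. That would require Esrrb to depend on a hormone removed from the medium, as the classical estrogen receptor largely does. Despite its name, Esrrb does not need estradiol, so this medium lowers background steroid signalling while leaving it able to work. The strength of the response will depend more on how much Esrrb the pools express and which coactivators the cells supply.

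Both sets of pools undergo Zeocin selection and reach confluence, so those effects should largely cancel. With two replicates, false discovery rate correction will favour large, consistent changes and miss some smaller ones. Esrrb itself should be strongly increased, with other genes moving in both directions. After three weeks of expression, these will include direct targets and downstream responses, both of which belong on a list of candidate Esrrb-responsive genes.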